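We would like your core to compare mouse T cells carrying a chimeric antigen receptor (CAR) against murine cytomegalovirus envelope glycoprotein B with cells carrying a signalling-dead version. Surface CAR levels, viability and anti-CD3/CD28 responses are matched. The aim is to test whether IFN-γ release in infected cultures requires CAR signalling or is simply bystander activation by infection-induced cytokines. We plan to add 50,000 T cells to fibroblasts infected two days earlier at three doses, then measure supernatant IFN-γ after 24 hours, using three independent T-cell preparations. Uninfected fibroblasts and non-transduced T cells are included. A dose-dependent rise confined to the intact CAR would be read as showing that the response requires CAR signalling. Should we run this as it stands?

The main alternative is that infected fibroblasts release cytokines that prompt IFN-γ secretion without any CAR signal. A dose response alone would not exclude this, since cytokines and glycoprotein B should both rise with infection. However, signalling-dead and non-transduced cells meet the same infected cultures, so a purely bystander response should appear in them too. The same holds for recognition of viral peptides through endogenous T-cell receptors.

The signalling-dead cells might instead stay silent because they are poor responders. Matched viability and anti-CD3/CD28 responses address that, while matched surface CAR levels control for receptor abundance and the opportunity to bind targets. Constitutive secretion driven by the intact CAR would be visible on uninfected fibroblasts.

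A subtler possibility is that tonic CAR signalling sensitises cells to cytokines, or that cytokines amplify a response started by antigen. The design would not separate these, but in both cases the release still depends on the CAR's signalling domains. They would matter for a claim that glycoprotein B recognition alone is sufficient, which goes beyond the proposed reading.

The virus could also interfere with the assay. Two days is enough for expression of a late protein such as glycoprotein B, and viral downregulation of MHC does not prevent CAR recognition. Loss of fibroblasts at the highest dose, or viral suppression of T cells, could flatten the curve. Those effects might complicate a negative result, but they would not create a rise confined to the intact CAR. Finally, three independent preparations are a reasonable check that a clear difference is not peculiar to one transduction.

None of these risks overturns the intended inference. A consistent, dose-dependent rise confined to the intact CAR would support a requirement for CAR signalling in these cultures, and I recommend running the experiment as it stands.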